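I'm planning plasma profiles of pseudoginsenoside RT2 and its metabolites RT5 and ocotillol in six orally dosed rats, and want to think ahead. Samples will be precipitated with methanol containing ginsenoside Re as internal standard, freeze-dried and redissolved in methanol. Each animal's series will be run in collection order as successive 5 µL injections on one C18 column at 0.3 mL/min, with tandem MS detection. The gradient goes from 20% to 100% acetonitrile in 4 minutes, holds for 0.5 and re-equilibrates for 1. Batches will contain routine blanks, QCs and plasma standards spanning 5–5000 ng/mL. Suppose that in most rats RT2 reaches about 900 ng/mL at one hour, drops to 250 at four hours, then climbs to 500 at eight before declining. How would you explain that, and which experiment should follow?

Your detector responds to ions with RT2's mass transition at its retention time, so consider whether a steadily falling concentration could produce that rebound. Carryover would add a small fraction of the preceding injection, giving a smoother decline. It cannot plausibly turn 250 into 500 ng/mL, and your blanks would expose anything that large.

Phospholipids surviving the short wash could elute in later injections and suppress RT2 or Re, with run order mimicking sampling time. That would need a roughly twofold error at the same point in most series while sparing the QCs, which is unlikely. A late conjugate could also fragment to RT2 in the source, but would have to be abundant and co-elute. RT5 and ocotillol are too light to supply that signal.

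I would read the second peak as real, most likely from enterohepatic recirculation, although delayed absorption further down the gut could give the same shape. Next, compare oral dosing in bile-duct-cannulated and sham-operated rats, replacing bile salts and measuring RT2 and its metabolites in bile and plasma. Substantial biliary RT2 with loss of the second peak would support recirculation. If the peak survives diversion, delayed absorption or irregular gastric emptying is the better explanation.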